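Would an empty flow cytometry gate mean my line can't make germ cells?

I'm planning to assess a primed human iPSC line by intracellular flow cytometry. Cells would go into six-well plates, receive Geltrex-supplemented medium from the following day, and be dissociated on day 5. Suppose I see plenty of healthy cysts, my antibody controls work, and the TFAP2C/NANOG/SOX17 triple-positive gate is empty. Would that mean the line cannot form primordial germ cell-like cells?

No, a capable line can give exactly that result. Whether you read them by cytometer or microscope, cultures overlaid a day after plating are largely epiblast-like or amniotic on day 5 and lack germ cell-like cells. With 4% Geltrex applied at 2 hours, those cells appear by day 3 without added BMP4. The delay is the leading suspect, though sampling day and the matrix's overlap with ROCK inhibition could also account for the gap.

Give the line a fair test. From a single suspension, seed 30,000 cells/cm² onto 1% Geltrex in mTeSR containing 10 µM Y-27632. Overlay half the wells at 2 hours, leaving the inhibitor in. From 24 hours, feed both halves daily with 4% Geltrex and no inhibitor. Run each on days 3 and 5, expressing triple-positive events as a fraction of all single cells.

Look for a few percent in the early day 3 sample. If both schedules stay empty, investigate the matrix and staining along with the line. If either fills the gate, keep the line and use that schedule.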